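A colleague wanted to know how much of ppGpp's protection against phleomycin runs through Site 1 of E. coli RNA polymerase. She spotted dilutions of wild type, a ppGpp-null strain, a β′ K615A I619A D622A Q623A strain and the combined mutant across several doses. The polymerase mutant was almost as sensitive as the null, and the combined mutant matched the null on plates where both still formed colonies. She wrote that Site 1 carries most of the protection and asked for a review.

Her reading is sound, and she can report it as planned.

This comparison misleads when the mutation leaves much of the binding site standing. The traditional allele, β′ R362A R417A K615A with ω residues 2–5 deleted, mainly removes phosphate contacts and spares guanine recognition. It may still bind ppGpp, so its mild sensitivity cannot be interpreted without a binding measurement on elongation complexes.

Her strain carries a different set of changes. I619A removes packing against guanine, D622A and Q623A remove recognition of its pairing edge, and K615A removes a backbone contact. This is the allele that disables the pocket, and she has no weak phenotype to explain. Her combined mutant also answers the concern that the altered polymerase causes sensitivity independently of ppGpp, since the mutation adds nothing to the null at doses where a further drop would be visible.

She should show the four strains side by side, give the full genotype in the legend and keep the word "most," because spot assays provide no precise fold difference. No new strain is needed.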